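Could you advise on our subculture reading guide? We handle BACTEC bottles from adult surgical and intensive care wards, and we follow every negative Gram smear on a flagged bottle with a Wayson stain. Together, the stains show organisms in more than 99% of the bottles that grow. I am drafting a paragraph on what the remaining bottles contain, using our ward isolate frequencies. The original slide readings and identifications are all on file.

Put yeasts first, especially Candida albicans, and plan on their being around half of those isolates. They escape both stains so much more often than staphylococci that ward frequencies give the wrong ranking, and your overall sensitivity conceals this. The proportion may vary between hospitals, so verify it. From the original readings, tally each organism group as seen on Gram (G), seen only on Wayson (W), or unseen (M). Compare rescue, W/(W+M), and double misses, M/(G+W+M), across groups, then order your paragraph by each group's share of all unseen isolates.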